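A hasty enzymologist would take the product isolated from an oxygenase assay to be what the enzyme made. Yet when the true product is an endoperoxide, the iron routinely added can leave an isomer of identical mass in its place, probably by splitting the oxygen–oxygen bond.

An aryl azide dye in a copper-free control can mislead too. Although assumed to be unreactive, at millimolar concentration it can attach to a reactive cysteine, so that one protein appears as several masses. In each case, a trusted ingredient alters a vulnerable molecule before it is identified.

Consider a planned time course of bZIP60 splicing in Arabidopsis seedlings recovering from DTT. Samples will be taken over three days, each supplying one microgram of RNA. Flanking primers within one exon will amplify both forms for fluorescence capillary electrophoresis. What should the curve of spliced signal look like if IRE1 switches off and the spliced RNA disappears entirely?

The trusted ingredient is the polymerase, and the vulnerable molecule is unspliced bZIP60, probably on account of its double hairpin. PCR can generate a small, reproducible spliced-size peak from this template alone. That hardly affects the strongly induced samples, but expect the curve to settle above zero, falsely suggesting that recovery is never complete.

Extra iron can be omitted, whereas this assay needs its polymerase, so the floor must be measured. Run genomic DNA replicates through the same amplification and electrophoresis, at matched unspliced input, and subtract their signal. Treat points within three standard deviations of the background mean as undetected. If detecting the late samples saturates the unspliced peak, avoid percentages. Read copies from a spliced RNA standard curve, multiply by the cDNA dilution, divide by micrograms of RNA, and subtract the genomic background on that scale.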